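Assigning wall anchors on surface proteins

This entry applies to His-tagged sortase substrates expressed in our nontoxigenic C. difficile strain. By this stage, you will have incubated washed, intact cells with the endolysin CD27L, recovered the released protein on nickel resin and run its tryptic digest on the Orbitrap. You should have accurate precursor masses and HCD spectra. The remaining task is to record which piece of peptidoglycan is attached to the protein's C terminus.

1. List stems with and without the first L-Ala. CD27L is annotated as an amidase, which predicts that L-Ala stays, but its intact-cell digests can yield stems starting at D-Glu.

2. End the peptide at the sorting-motif threonine, where sortase attaches it. Search first for trimmed additions of 301.127 Da (Glu and meso-diaminopimelate, or mDAP), 372.164 Da (also Ala), 358.149 Da (Gly replacing Ala) and 673.292 Da (a dimer of the first two).

3. Provisionally read 372.164 Da as having D-Glu first and D-Ala last. Mass cannot confirm this, because the untrimmed tripeptide has the same formula.

4. Establish the order from several fragments that the protein's residues cannot explain. Loss of 129.043 Da, leaving y ions shifted by 243.122 Da, puts Glu first. Loss of 89.048 Da puts Ala last. An untrimmed tripeptide should lose 71.037 and 200.080 Da instead.

5. Find threonine-containing y ions shifted by 172.085 Da, since these identify mDAP as the attachment residue.

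6. Record stereochemistry as inferred and the trimming enzyme as unknown, because intact cells bring their own hydrolases.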